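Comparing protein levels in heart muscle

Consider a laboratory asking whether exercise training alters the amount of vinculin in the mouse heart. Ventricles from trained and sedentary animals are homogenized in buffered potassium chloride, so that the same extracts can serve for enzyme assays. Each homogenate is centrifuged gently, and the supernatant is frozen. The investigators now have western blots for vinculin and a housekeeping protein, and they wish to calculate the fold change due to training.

The extraction medium, chosen to preserve enzymes, contains no detergent, and vinculin attaches to adhesion sites and the cytoskeleton. Gentle centrifugation therefore separates it into two pools. Any effect of training on that separation will resemble altered abundance, potentially by as much as twofold, and a housekeeping protein offers no correction.

Abundance is determined from tissue boiled in SDS sample buffer and analyzed without clearing. Distribution is determined from a parallel homogenate. After an input sample is withdrawn, the remainder is centrifuged, and the pellet is restored to the supernatant's volume. Equal volumes are boiled in sample buffer and blotted, because loading by protein mass would distort their proportions. The pelleted fraction is p = P/(P + S), where the pellet and supernatant signals should together match the equivalent input.

A changed total indicates altered abundance, whereas a changed p indicates redistribution, provided homogenization was comparable. The two may coexist. Because p must be measured for each tissue and protocol, the frozen supernatants can be trusted only once it proves negligible or alike in both groups.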